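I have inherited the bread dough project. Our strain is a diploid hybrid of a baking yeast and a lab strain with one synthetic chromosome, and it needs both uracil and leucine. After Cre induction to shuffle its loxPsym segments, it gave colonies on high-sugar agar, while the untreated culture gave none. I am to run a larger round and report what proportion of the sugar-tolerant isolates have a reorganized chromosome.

Above all, I need each colony to carry its own record of Cre activity. I will add a cassette in which Cre flips URA3 and LEU2 between opposed wild-type loxP sites, turning Ura+ cells Leu+. After choosing an induction time from switching and viability, I will plate without leucine, at the sugar level that just stops the parent.

Simply scaling up would leave me guessing. The untreated plate cannot reveal background inside the induced culture, where cells that avoid recombination also avoid its damage. Under stress alone, more than half the colonies could be unchanged. The evidence for that is narrow and comes from haploid yeast on ethanol, so my hybrid needs its own measurement.

Even Leu+ colonies need checking. I will run PCR across loxPsym sites in random picks to get the positive fraction, p. Sequencing several negatives, with attention to split reads and coverage, gives the share of those that are rearranged, q. My report will state p + (1 − p)q, the underlying counts and the uncertainty.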